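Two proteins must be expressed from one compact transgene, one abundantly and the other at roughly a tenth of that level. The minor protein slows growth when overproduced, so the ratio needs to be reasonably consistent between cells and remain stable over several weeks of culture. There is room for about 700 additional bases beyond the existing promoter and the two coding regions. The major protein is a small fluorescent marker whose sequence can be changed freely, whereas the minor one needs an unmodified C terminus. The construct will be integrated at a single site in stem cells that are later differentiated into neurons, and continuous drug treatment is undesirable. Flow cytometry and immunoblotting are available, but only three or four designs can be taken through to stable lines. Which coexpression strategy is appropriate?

I would put the marker first, followed by an EMCV IRES and the minor protein. At roughly 600 bases it fits, leaves the minor protein unmodified and needs no drug. Sharing one transcript keeps the ratio reasonably consistent between cells, whereas an ordinary 2A linker would give nearly equal amounts.

The wild-type IRES often gives more than a tenth, so screen attenuated versions transiently and take two that bracket your target into stable lines.

Because IRES activity can change with cell type, use the remaining slots for the marker followed by a leaky stop codon, 2A and the minor protein. Strong mammalian readthrough contexts give a few percent to around 10%. This is more compact and preserves the C terminus, but adds an N-terminal proline, so the protein must tolerate that.

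Integrate at AAVS1 or CLYBL if you can choose, and keep several clones per design. Compare them at the start, after four to six weeks and after differentiation, when silencing is common. Flow reports only the marker, so measure the ratio by immunoblotting against standards for each protein, and check uniformity by intracellular staining if your antibody permits.

Bank cells early and watch growth rates, since cells that lose the minor protein can take over while remaining fluorescent.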